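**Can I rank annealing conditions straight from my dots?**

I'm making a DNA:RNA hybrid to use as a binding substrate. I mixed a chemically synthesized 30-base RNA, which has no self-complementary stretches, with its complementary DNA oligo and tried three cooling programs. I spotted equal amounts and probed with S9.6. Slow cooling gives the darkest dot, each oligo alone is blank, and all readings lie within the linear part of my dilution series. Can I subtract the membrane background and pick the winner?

Yes. Measure each dot with the same size of circle, subtract a nearby empty area, average any replicates, and choose the highest value.

The time to distrust an S9.6 ranking is when the sample could contain double-stranded RNA, which the antibody also recognizes. Bacterial genomic DNA is a good example. Structured cellular RNA can outlast a kit's RNase A treatment and can even track the expected differences between mutant and rescued strains. Those samples all need RNase III, with only the further loss caused by RNase H counted as hybrid.

Your tubes, however, hold a single synthetic RNA that cannot pair with itself, and its only partner is DNA. Nothing came from cells, so there is no source of RNA duplex. The blank RNA-only dot agrees with that. An RNase III digest would have nothing to remove.

Go ahead with slow cooling. Dot blots are semiquantitative, so describe it as giving the most hybrid of the three programs, without claiming an exact annealing yield.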